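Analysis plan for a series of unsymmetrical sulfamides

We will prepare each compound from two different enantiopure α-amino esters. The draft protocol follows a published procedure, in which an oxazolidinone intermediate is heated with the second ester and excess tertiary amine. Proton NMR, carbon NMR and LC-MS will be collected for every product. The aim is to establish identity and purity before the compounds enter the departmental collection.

Spectra from this procedure reflect both the coupling and whatever hot base does to the stereocentres. If fractions p and q invert independently, the unwanted diastereomer accounts for p(1−q) + q(1−p) of the product, reaching half on complete racemization. A correct mass cannot exclude this, so we will plan for doubled signals.

The protocol will therefore be amended to keep heat and base apart. Each first ester hydrochloride will be converted to its sulfamoyl chloride without base, using 3.3 equivalents of sulfuryl chloride in acetonitrile at 60 °C for 24 hours, with a gas trap. After isolation, the crude chloride will be mixed with its partner in dichloromethane on ice, treated with triethylamine, and stirred for half an hour at room temperature. Electron-rich aromatic and sulfur-containing substrates will get small trials first.

For both crude and purified samples, we will inspect the α, β and carbonyl carbons for pairing and integrate resolved methoxy or NH protons. A spiked reference with one partner inverted will verify resolution. LC-MS will identify symmetrical byproducts, and chiral HPLC will establish enantiomeric purity. Because the scrambling is sparsely documented and its cause untested, these checks apply to either route.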